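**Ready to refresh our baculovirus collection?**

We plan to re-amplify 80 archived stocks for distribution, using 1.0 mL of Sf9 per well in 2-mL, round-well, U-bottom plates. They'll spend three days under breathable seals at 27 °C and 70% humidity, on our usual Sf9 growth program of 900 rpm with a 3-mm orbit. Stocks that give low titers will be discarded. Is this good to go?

**Best answer**

Most people would ask about evaporation, but three sealed days at that humidity is within normal limits.

I'd look instead at a mixing speed chosen for particles that will change size during the run. Sinking speed rises with diameter squared, so motion that suspends them at the start can fail later. Your particles are Sf9 cells, which swell after infection, and a cell 25% wider falls about 1.6 times faster. Once they collect on the bottom, amplification becomes erratic, and you could throw away sound stocks.

In these plates on a 3-mm orbit, insect cells need about 1,200 rpm, even when you're only amplifying virus. That figure comes from one laboratory's optimization, but it covers your volume. Set it for the whole run, and don't ease off to protect the infected cells.

Try a pilot plate first. When the cells are visibly swollen, stop the shaker and look immediately for sediment. Count cells from the upper liquid, resuspend, and count again: a higher second count means settling. Compare titers with a flask control too, and discard nothing until both checks pass.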